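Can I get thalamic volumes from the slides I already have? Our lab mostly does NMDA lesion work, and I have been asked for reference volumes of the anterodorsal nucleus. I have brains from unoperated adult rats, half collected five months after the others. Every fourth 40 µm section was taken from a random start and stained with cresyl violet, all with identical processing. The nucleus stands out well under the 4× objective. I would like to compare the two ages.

Most people would trace the nucleus at low power on those slides, and that is the right choice here. Add up the areas for each brain and multiply by your 0.16 mm sampling interval.

You may have heard your labmates warn against this for lesions. After NMDA, glia crowd the damaged area and take up cresyl violet, making the limit of neuron loss hard to see. A quick outline may recover just half of it, or less months later. That is why lesion work calls for NeuN for final size, with one-hour T2 imaging at 7 T serving only as a success check, since the bright area is about five times too big. Findings on this differ across labs, so it is worth testing locally if you move on to lesions.

Your rats were never operated on. They have no lesion border and no receding gliosis, and you are following a normal anatomical boundary. Trace blind to age, aim for a coefficient of error no higher than 7%, and redraw a few brains to check repeatability. Then run your comparison.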